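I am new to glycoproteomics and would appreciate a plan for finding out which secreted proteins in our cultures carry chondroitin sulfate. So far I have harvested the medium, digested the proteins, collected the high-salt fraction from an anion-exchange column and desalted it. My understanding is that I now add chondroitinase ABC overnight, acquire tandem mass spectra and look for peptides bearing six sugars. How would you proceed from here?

Use a nuclease first. Your column also gathers nucleic acids, which can hinder chondroitinase enough that eight-sugar remnants outnumber six-sugar ones the next morning. Give the fraction two hours with benzonase at 37 °C, buffered with 50 mM Tris-HCl, pH 8.0, plus 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, ultrafilter away the fragments, then add chondroitinase. Especially if you skip this, search serine for 993.2809 Da plus zero to four increments of 379.1115 Da, allowing 79.9568 Da per sulfate. Evidence is limited, so keep an untreated aliquot for comparison.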